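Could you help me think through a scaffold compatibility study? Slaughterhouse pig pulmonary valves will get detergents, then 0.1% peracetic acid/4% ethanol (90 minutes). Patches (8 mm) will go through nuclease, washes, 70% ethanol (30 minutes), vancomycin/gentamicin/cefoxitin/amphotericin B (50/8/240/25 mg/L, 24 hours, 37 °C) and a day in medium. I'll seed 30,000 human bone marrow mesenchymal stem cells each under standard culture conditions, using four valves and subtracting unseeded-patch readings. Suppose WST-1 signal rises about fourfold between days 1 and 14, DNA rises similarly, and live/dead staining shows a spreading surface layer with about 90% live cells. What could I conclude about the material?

Let's follow what each treatment leaves behind. Detergents can linger in matrix, peracetic acid oxidizes it, ethanol can stiffen it, and amphotericin can adsorb to it. To overturn our reading, those effects would have to prevent attachment or growth. After washing and a day in medium, we see spreading, mostly live cells, so any harm is limited, although early losses remain possible.

Could the patch supply the signal? Residual DNA and chemical reduction of WST-1 are largely covered by our unseeded blanks, and neither would produce a spreading cell layer.

We should also consider surviving slaughterhouse microbes, which contain DNA and can reduce WST-1. They would have to survive peracetic acid, ethanol and the antimicrobial cocktail, then grow preferentially on seeded patches for two weeks without cloudy medium or visible organisms. That is unlikely, and the microscopy already gives us a good explanation for both rising signals.

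We can conclude that the material is cytocompatible under these conditions, supporting attachment, survival and proliferation of these cells. The matching fourfold increases suggest about two net doublings. That conclusion covers surface growth in vitro, while infiltration, differentiation, formal sterility, immune response and valve mechanics need their own tests.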